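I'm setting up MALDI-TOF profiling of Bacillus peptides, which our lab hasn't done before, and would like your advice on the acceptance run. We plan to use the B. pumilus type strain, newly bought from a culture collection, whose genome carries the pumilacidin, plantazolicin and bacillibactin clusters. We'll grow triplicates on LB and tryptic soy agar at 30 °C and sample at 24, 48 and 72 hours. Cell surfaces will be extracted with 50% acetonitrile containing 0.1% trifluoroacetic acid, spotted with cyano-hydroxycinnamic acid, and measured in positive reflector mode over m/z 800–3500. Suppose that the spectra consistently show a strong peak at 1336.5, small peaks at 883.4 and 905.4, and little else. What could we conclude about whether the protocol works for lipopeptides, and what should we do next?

The peak at 1336.5 fits protonated plantazolicin. The smaller peaks differ by 905.4 − 883.4 = 22.0, as expected for protonated and sodiated forms of one compound, plausibly bacillibactin. These assignments are tentative, and neither compound is a lipopeptide. Pumilacidins should give a family of peaks spaced by 14, at roughly m/z 1030–1130, and that is missing.

The tempting reading is that the protocol fails for lipopeptides. Yet your range covers them, and peaks on both sides show that the instrument detects ions around that region. Surfactin-type compounds ionise readily with this matrix in positive mode and should dissolve adequately in acidified 50% acetonitrile. A missed production window is also unlikely across three days, although both media are rich and might give low yields. Suppression by the extract or loss into the agar remains possible, and detecting chemically different peptides does not exclude either.

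Alternatively, there may be no pumilacidin to detect. A fresh collection culture makes misidentification unlikely, but type status is a taxonomic designation, and a gene cluster does not establish production. B. subtilis 168, for example, carries the surfactin genes but makes essentially none because its activating enzyme, Sfp, is defective. A biosynthetic or regulatory defect could similarly silence your strain. Bacillibactin, if confirmed, would argue for working Sfp, but would say nothing about the pumilacidin synthetase or its regulation.

The run would therefore neither validate nor discredit the protocol for lipopeptides, because it lacks a known positive. I think little or no production is more likely than method failure, though I am only moderately sure.

Keep the protocol unchanged and repeat it with two controls. First, measure purchased surfactin both alone and spiked into your extract, to test detection and suppression. Second, take a verified producer, such as B. subtilis ATCC 21332, through the whole procedure to test growth and extraction. I expect both to show surfactin while your strain still lacks pumilacidin peaks, in which case you can accept the protocol for this lipopeptide family.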